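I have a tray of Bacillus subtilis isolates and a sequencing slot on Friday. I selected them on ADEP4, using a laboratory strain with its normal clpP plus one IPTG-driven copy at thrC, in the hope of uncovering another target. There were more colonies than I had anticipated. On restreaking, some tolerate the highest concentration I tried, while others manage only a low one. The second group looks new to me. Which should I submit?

Submit neither group yet, because both could be single clpP mutants. Poorly assembling ClpP can tie up wild-type subunits in inactive complexes, so a second gene may not reduce colony numbers at all. ADEP also induces the native promoter. Your strong isolates may therefore have native mutations, and your weak ones may have mutations in the quieter thrC copy.

Before Friday, measure minimal inhibitory concentrations over a broad range with about 10⁴ cells per well. Sequence the two loci separately, promoters included, in several isolates per group. Use the slot only for those with both intact, accepting that none may qualify.

Afterward, blot ClpP in your strain and its parent, varying IPTG and ADEP4 independently, to learn which copy dominates under treatment. Compare their resistance frequencies using independent cultures and 10⁷ to 10⁸ cells per plate, and reconsider the design if they match.

Direct evidence for trapping is sparse, so test one of your variants at one to four times a fixed amount of wild-type protein. Include an unrelated-protein control, and confirm coassembly with separate tags on native-gel immunoblots.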